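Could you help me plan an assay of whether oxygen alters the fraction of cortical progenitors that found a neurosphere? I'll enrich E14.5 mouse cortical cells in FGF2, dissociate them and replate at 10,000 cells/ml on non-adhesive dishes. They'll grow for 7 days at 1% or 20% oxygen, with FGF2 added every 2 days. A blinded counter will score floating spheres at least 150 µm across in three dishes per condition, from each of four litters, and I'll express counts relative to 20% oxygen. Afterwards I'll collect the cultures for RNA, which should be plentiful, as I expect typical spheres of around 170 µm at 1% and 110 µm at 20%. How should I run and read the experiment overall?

Your expected sphere sizes fall on opposite sides of your counting threshold. A typical 170 µm sphere at 1% oxygen will be scored, while a typical 110 µm sphere at 20% will be ignored, although each represents a successful founding event.

That is enough to create a large effect. As a rough illustration, suppose diameters are normally distributed with a standard deviation of 40 µm. About 70% of spheres would pass at 1% oxygen and about 16% at 20%, giving a fourfold difference even if exactly the same number formed. Blinding and four litters would only reproduce that bias, and normalising to 20% oxygen would preserve it.

Instead, image the dishes at day 7, before collecting RNA, and record the diameter of every sphere. Set the threshold in advance, well below both typical sizes, at around 40 to 50 µm, and check that the comparison holds at nearby cutoffs. If many colonies at 20% sit near that limit, follow spare dishes for a few more days to see whether they are simply slow growers.

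Because you want a founding fraction, each sphere also needs to come from one cell. At 10,000 cells/ml, floating cells and spheres can merge, so measure that fraction in a parallel plating of verified single cells per well or at low density in semisolid medium. Your bulk dishes can still supply the RNA, harvested promptly to limit reoxygenation.

Report spheres per viable cell plated and sphere diameter separately, treating the litter as the replicate, with n = 4. More spheres under the low cutoff and clonal conditions would mean that 1% oxygen raises the founding fraction, while equal numbers of larger spheres would mean that it promotes growth. Drop the 150 µm rule, because it will favour 1% oxygen in either case.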